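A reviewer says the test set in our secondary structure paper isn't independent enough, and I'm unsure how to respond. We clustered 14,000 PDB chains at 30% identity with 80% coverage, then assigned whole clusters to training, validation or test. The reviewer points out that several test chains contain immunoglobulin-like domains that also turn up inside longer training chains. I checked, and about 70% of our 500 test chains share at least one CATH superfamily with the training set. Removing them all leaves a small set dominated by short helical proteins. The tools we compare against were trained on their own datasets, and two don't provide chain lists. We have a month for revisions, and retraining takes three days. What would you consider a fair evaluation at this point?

The reviewer is right, since 80% coverage lets shared domains slip through. I would keep all 500 test chains and purge the training side.

1. Remove training and validation chains sharing a CATH superfamily with any test chain, screening unclassified chains with HHsearch or Foldseek. If too little remains, resplit by superfamily, balancing structural classes.
2. Retrain, alongside a control trained on an equally sized random subset of the original data, to separate leakage from data loss.
3. Report Q3, Q8 if applicable, and SOV by structural class, with confidence intervals bootstrapped over clusters.
4. Compare tools on recent structures released after all of them, filtered against older PDB entries, and state that two training sets cannot be verified.

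Keep the original results, labelled as sequence filtered, and concede the point directly.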